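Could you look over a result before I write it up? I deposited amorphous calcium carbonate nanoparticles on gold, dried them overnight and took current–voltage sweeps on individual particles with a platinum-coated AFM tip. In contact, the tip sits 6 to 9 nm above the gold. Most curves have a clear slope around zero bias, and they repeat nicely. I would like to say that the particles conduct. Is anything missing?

You need to know how high your setup passes current through an insulator. Although tunnelling fades within a nanometre or two, leakage can mimic conduction up to roughly 20 nm, even with dry samples and repeatable curves. Some labs find a much lower limit, so measure yours.

Deposit vaterite as an insulator and gold particles as a conductor, covering your heights and extending beyond 20 nm. Keep the substrate, tip type and settings identical, vacuum-dry overnight and measure in a dry atmosphere. For each sweep, plot the zero-bias slope G = dI/dV against h = z(tip in contact) − z(substrate), never particle diameter. Your cutoff is the height above which vaterite falls to the noise while gold stays high. Interpret only sample points above it.

If none qualify, write that current was observed but could not be distinguished from tip–substrate leakage. Then try thicker, continuous pieces of your carbonate, avoiding loose piles, whose poor contacts suppress current. Conduction in those pieces would support, but not prove, conduction in single particles.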